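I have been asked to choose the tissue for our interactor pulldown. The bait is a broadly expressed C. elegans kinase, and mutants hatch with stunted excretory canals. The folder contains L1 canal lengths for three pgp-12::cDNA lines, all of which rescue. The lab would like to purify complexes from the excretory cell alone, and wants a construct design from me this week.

Our choice of tissue rests entirely on that promoter. These canals started growing in the embryo, when pgp-12 reporters, like glt-3 reporters, also appear elsewhere. If a neighbor supplied the rescue, I would be purifying from the wrong cell. Three lines sharing one promoter cannot exclude that. The extra expression is only a qualitative observation, so I should examine our own fragment.

Before designing the bait, I will do three things.

1. I will image its reporter in whole embryos throughout outgrowth, at matching copy number.
2. I will repeat the rescue using the 785 bp upstream of the T28H11.8 start codon, whose activity has been detected only in the excretory cell, from threefold onward. Failure could simply mean it starts too late.
3. If necessary, I will tag the endogenous kinase with ZF1 and drive ZIF-1 from that fragment, checking that neighbors retain the protein. Endogenous ZIF-1 attacks tagged proteins in early somatic cells, so I need tag-only, no-driver controls, plus zif-1(gk117) if the kinase is required then.

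For now, the data are consistent with autonomy, and the pulldown waits.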